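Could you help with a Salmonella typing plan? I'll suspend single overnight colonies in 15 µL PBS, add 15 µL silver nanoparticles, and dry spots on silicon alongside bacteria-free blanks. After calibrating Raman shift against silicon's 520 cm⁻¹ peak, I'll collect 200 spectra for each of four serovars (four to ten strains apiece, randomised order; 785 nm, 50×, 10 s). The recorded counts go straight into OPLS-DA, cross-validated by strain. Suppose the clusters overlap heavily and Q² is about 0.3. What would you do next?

I would preprocess the spectra you already have and refit the model before collecting more or concluding that the serovars cannot be separated. Remove cosmic-ray spikes, reject saturated or signal-free spectra by fixed criteria, and crop to roughly 600–1800 cm⁻¹. Then subtract the baseline, smooth lightly, and normalise each spectrum, using vector normalisation or standard normal variate scaling. Use the blanks to identify colloid and substrate bands, masking silicon's broad feature at about 940–980 cm⁻¹ before normalising if it is prominent.

The reason is that raw surface-enhanced Raman counts depend heavily on how the silver aggregated, how many hot spots lie under the laser, and where material settled as the drop dried. Overall intensity can vary severalfold within one spot, on top of a changing background. Serovars share nearly all their chemistry, so their differences are likely to be small changes in relative band intensity. Your silicon calibration corrects the wavenumber axis but leaves this intensity variation untouched. OPLS-DA can set aside some variation unrelated to class, but it handles a different multiplier on every spectrum poorly. Heavy overlap and a Q² near 0.3 could therefore arise even when useful serovar information is present.

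Keep the randomised order and cross-validation by strain. Fix the preprocessing choices in advance, or tune them only within the training folds. Then report a confusion matrix for the held-out strains, and compare performance with models in which serovar labels are permuted between whole strains.

Separation may well improve, although only the reanalysis will tell you whether it becomes good enough for typing. If it stays weak, compare replicate spots and independent cultures of the same strain. Poor agreement would point to the sample preparation, whereas reproducible spectra that still overlap would suggest that this method distinguishes these serovars poorly.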